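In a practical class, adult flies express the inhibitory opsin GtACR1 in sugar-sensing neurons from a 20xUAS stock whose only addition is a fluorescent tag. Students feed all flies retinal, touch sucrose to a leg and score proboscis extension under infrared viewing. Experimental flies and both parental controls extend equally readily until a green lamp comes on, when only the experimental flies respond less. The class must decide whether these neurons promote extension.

1. What does the equal responding before green light reveal? It shows that carrying and expressing this opsin has left the baseline response intact.

2. When does 20xUAS become a concern? High expression can disrupt unlit behavior, as can happen with the channel Aion bearing trafficking and ER-export signals. Such a deficit calls for ruling out stray light, then expressing less. These flies have neither the added signals nor, more decisively, the deficit.

3. How should the class proceed? They should keep the stock, make the standard light-versus-dark comparison against controls, and conclude that the neurons promote extension.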